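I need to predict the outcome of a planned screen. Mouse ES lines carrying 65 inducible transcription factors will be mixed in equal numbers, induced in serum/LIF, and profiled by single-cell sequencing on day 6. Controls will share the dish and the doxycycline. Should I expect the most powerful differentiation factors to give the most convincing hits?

Doxycycline's own effects needn't worry me, since the controls get it too.

But six days is a long blind stretch, and ongoing turnover can flatten an early difference. Transcripts held back by a protein synthesis inhibitor sometimes catch up, probably through stress signals and missing repressors, until they look unaffected. Here the flattening would come from undifferentiated cells replacing responders. I therefore expect some of the most powerful factors to be scarce or unscorable, leaving milder ones looking best.

Potent factors in serum/LIF shift the transcriptome within 12–24 hours, and then their cells dwindle through death and slower division. Even day 3 loses strong hits. I'll ask for the main harvest at about 24 hours, with any second one near 72, and list cell counts beside scores so that I can retest shrinking lines individually.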